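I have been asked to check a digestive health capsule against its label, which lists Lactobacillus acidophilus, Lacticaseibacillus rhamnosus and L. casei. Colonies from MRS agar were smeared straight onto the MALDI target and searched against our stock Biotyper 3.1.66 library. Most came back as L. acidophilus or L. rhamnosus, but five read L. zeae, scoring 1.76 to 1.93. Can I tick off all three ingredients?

I cannot count those five toward L. casei yet. With this preparation and library, a probiotic colony called L. zeae at 1.7–2.0 is most likely L. rhamnosus. Admittedly, L. casei is the closer relative and has one reference spectrum against thirteen for L. rhamnosus, but thirteen entries do not guarantee that a strain matches any of them.

I will look through the ranked hits and respot with 70% formic acid. The deciding test, though, is PCR with L. rhamnosus primers known to exclude L. zeae and L. casei. I need L. rhamnosus as the positive control, with L. zeae, L. casei and L. paracasei as negatives. Positives get an independent assay. Negatives with amplifiable DNA go to L. casei and L. paracasei PCR, then housekeeping gene sequencing.

If all five are L. rhamnosus, I may simply have missed L. casei when picking, so I will test pooled plate growth and capsule powder for it. Since this expectation rests on limited evidence, no name changes until it is confirmed.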